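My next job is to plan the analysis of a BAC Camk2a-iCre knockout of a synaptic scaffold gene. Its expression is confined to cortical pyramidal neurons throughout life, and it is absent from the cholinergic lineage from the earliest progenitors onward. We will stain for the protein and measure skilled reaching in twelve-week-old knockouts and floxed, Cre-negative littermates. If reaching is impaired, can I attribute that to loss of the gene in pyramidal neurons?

The usual approach is to confirm cortical protein loss, compare littermates and credit the projection neurons, and its weakness is that this driver also recombines in about 80% of striatal cholinergic interneurons. When those cells or their precursors express the floxed gene, a supposedly cortical phenotype may partly be theirs. That would call for staining both genotypes for choline acetyltransferase and the protein, followed by a more selective deletion.

My gene, though, is never expressed in that lineage. Cre will still cut the allele in those interneurons, but they have no product to lose. The absence extends back to their progenitors, so there is no earlier requirement for the deletion to disturb either. A cholinergic co-stain or a ChAT-Cre cohort would add nothing to this decision.

I'll verify protein loss in matched cortical sections, score reaching blind to genotype, and compare the groups with each mouse as one observation. If the knockouts reach less accurately, I'll attribute it to loss of the scaffold in pyramidal neurons.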